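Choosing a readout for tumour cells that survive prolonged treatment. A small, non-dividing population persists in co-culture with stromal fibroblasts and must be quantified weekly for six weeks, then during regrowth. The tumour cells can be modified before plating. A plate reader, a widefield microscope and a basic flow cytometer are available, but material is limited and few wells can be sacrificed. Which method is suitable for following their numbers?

I'd give the tumour cells a nuclear fluorescent label, such as lentiviral H2B-mCherry, and count them live on the widefield microscope. This follows the same wells throughout and excludes the fibroblasts.

Use an EF1-alpha or PGK promoter to limit silencing, and select a uniformly labelled pool. Tile four to six whole wells per condition at 4x or 10x in phenol red-free medium, weekly and then every two to three days during regrowth. Count nuclei in Fiji or CellProfiler, excluding fragments and setting thresholds against treated fibroblast-only wells. Validate at the endpoint by flow with counting beads and a viability dye. The label could dim during a long arrest, so if you can spare a well before regrowth, check for unlabelled survivors with a marker your line expresses, such as cytokeratin.

If imaging is impractical, secreted Gaussia luciferase lets you sample medium, always 24 hours after a change. However, dormant cells may secrete less, making it underestimate survivors.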